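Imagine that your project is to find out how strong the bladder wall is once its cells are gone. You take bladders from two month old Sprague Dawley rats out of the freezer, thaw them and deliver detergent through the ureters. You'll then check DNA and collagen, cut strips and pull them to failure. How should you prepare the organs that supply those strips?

You may be tempted to inflate them to drive the detergent in. Do that, and each milligram of wet tissue carries two to three times the DNA, and a third to a half less collagen, than if you had let it drain through a cut apex. We don't yet know the mechanism, but collagen bears the load you're about to measure.

So slice off the apex first. Set the pump to 3 ml/min, and give both ureters six hours of 1% Triton X-100, an hour of deionized water and two hours of 1% SDS. Wash well, and then cut your strips.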